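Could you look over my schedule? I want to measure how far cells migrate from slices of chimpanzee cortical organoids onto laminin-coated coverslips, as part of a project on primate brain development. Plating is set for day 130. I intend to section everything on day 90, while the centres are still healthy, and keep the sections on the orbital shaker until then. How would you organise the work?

Move the sectioning to day 130. With mature human brain organoids, fresh slices attach to coated glass, whereas slices that have floated for days or weeks fail to stick. That failure is known from microfluidic chips. Whether chimpanzee tissue on coverslips behaves alike is an open question, but your schedule would stake every migration measurement on it.

Grow the organoids whole and have the coverslips ready beforehand. On day 130, cut at 200–250 µm, give the slices 1–3 hours in the incubator, and plate them. Count the attached slices after the medium change two days later, and inspect outgrowth at four days.

Expect some central necrosis at this age. In human cortical organoids, the dead centre tends to drop out during cutting or over the next few days, and the living ring attaches and sprouts. Keep any rings you get, and measure migration from their outer edges.

A healthy centre is little use in a slice that washes away, so book the vibratome for the morning of plating.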